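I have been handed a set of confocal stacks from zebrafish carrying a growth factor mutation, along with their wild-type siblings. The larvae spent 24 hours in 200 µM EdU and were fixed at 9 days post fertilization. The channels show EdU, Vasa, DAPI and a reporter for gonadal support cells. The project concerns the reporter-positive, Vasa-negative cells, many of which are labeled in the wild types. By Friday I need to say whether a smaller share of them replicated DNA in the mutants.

Does EdU report faithfully on the cells I am counting? At this age the worry is germ cells, which can stay blank after immersion even as they multiply among labeled neighbors. That finding varies between labs, and I would check it against wild-type germ cell counts over time. For a germ cell question I would use tyramide-amplified phospho-histone H3 and score nucleus-wide signal.

My cells, however, are Vasa-negative soma, and the wild types show that this very population incorporates the label. I am not borrowing a positive control from another cell type. The ordinary EdU analysis is right, and I need no new stain.

I will blind the filenames, set one threshold, and work through each gonad, counting each nucleus once. The index is 100 × EdU-positive support cells / all support cells. After confirming that stages and exposures match, I will compare genotypes with each larva as one replicate. A lower mutant value will mean that a smaller share of support cells synthesized DNA during that day, and I will report it that way.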